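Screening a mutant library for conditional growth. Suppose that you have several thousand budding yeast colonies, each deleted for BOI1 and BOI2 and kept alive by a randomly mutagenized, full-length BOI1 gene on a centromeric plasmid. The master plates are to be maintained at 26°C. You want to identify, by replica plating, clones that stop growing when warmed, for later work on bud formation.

The customary screen uses one warm replica at 37°C, which wrongly assumes that the hottest plate must be the hardest to pass. In BY4741/2 cells, the alleles boi1-1, boi1-2 and boi1-3 permit growth at both 26°C and 37°C, yet fail at 35°C. That screen would discard all three.

Begin instead with replicas at 26, 35 and 37°C, incubated for two days. The middle plate belongs in the first round, because later retesting cannot bring back discarded clones. Pick every colony that grows at 26°C and fails on either warm replica.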